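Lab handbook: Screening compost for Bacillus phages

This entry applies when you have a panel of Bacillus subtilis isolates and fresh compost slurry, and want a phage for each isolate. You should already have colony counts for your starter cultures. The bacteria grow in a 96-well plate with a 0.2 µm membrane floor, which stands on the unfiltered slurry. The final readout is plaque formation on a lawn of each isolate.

1. Take off the underdrain so that the membranes can contact the slurry.
2. Seed about 10^5 CFU/mL, or more for slow growers, with 1 mM CaCl2. Use both broth and 0.5% agar, because some phages yield more in agar.
3. **Seal every rim with adhesive PCR film, sparing the membranes any pressure.** This step matters most. Loosely covered wells lose liquid despite the slurry beneath, so broth gives less phage and agar may give none. Do not add vents or substitute unvalidated breathable film. Entry requires no wicking, and limited air does not preclude enrichment.
4. Stand the plate on the slurry in a lidded tray, and Parafilm the joint to retain moisture.
5. Shake gently at a temperature and for a duration that suit the host.
6. Inspect the volumes, since negatives from shrunken wells are unreliable.
7. Loosen each agar well with 100 µL of phage buffer. Spin all enrichments through a fresh, intact filter plate at 2,000 × g for 10 minutes to remove cells, then assay.

Evidence on covers is narrow, so check any isolate that struggles under film using a reservoir spiked with a known phage.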